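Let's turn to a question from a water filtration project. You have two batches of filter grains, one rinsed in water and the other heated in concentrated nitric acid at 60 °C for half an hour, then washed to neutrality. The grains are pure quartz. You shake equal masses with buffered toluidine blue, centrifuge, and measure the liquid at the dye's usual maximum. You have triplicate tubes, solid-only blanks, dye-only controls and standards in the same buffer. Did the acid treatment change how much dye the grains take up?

Some of you will have heard "nitric acid" and become wary, so let's recall when that worry is earned. If you oxidize biochar that way, its carbon framework can break down into soluble brown pieces that keep emerging after many washes. Those pieces appear to associate with dye in the liquid and carry its band about 35 nm toward the red. Your reading falls even though that dye is still dissolved, and a solid-only blank cannot put it right. With such a char, you would hold back any percentage until full spectra had cleared it.

Now look at what is in our tubes. It is quartz, which has no carbon framework for the acid to break up. There is no source for those fragments, and we can go ahead in the normal way.

First, plot the absorbance of your standards against concentration, fit the line, and make sure that your samples fall within its linear range. Dilute and reread any that are too strong.

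Second, subtract the matching solid-only blank from each test reading. That allows for background, such as slight scattering from fine particles.

Third, convert each corrected reading into a concentration, allowing for any dilution, and call it Cf. Convert the dye-only control as well, and call that C0. We use the control because it has been through the same shaking and touched the same kind of tube.

Fourth, work out 100 × (C0 − Cf)/C0 for every tube. That is your percent adsorption.

Finally, average the triplicates for each batch and compare the difference between batches with its uncertainty. Write down the mass of solid, the volume, the starting concentration, the pH and the contact time, because your percentages belong to those conditions. If the difference stands clear of the scatter, you can conclude that the acid treatment changed the uptake.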